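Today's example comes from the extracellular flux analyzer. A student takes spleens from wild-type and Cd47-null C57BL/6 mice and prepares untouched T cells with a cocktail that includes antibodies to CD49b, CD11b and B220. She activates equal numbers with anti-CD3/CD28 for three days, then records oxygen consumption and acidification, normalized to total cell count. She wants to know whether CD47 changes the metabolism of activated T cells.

Stain both genotypes for viability, CD3, CD4, CD8 and NK1.1, once after isolation and again on the day of the flux run. The instrument sums every cell in the well, so you need to know which cells those are.

Her cocktail catches NK cells by CD49b, CD11b and B220. Immature NK cells can lack all three, and a Cd47-null spleen has more of them. They go on to divide in the stimulated culture, especially the null ones. Starting with fewer T cells can pull her knockout signal down, while NK growth can push it up. Normalizing to total cells cannot untangle the two.

She should compare CD3−CD4−CD8−NK1.1+ events as a percentage of live singlets, and seed her desired T-cell number divided by the CD3+ fraction. But you cannot gate an oxygen trace. If carryover differs, she should sort CD4+ and CD8+ cells from both genotypes, recheck purity and see whether the metabolic result holds. The size of this error is not established, and that repeat will tell her how much it matters.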